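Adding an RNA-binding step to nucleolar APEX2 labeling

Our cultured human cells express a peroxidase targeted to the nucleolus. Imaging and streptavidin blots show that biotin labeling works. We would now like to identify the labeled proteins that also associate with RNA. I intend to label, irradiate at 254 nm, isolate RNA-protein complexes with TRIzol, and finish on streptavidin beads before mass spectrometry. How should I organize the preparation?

Best answer: Two successive enrichments leave you a fraction of a fraction, so crosslinking yield is decisive. Swap UV for mild formaldehyde, which brings much more protein through the extraction. The likely explanation is that UV couples only a small proportion of binders to their RNA.

Complete and quench the peroxidase labeling first, because fixing beforehand degrades spatial specificity. Then treat with 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes.

Take about 50 million cells into 1 mL TRIzol, mix in 200 µL chloroform and spin. Retain the interphase and repeat the separation twice. Precipitate it with methanol, then dissolve it in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS at 95 °C for 20 minutes. Once it is cool, digest with 2 µg RNase A/T1 at 37 °C for two hours, and with a further 2 µg overnight. Separate once more, precipitate the organic phase, and redissolve that protein for your beads.

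Before the full run, load equal fractions of fixed, irradiated, uncrosslinked and RNase-free preparations on a blot. SRSF1 and hnRNP C should require RNase for recovery, while histone H3 and actin should stay out. Measure the gain yourself, as support is limited to a small HEK293T marker panel and does not guarantee equal purity for every protein.

In the analysis, discard glycoproteins, since they enter the interphase independently of RNA. Set thresholds where the true-positive rate minus the false-positive rate peaks for your reference lists. Avoid demanding large ratios over uncrosslinked cells, or you may lose genuine binders with RNA recognition motifs.

Finally, formaldehyde can trap indirect partners, so verify key proteins by UV before calling them direct binders.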